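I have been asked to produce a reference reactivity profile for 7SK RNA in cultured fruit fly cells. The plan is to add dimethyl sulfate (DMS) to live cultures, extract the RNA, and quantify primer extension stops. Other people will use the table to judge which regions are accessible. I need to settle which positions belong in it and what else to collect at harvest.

My habit would be to list only A and C, but that could throw away evidence of modification. For telomerase RNA overexpressed in human HEK293 cells, repeatable uridine stops often match pseudouridines. Findings are mixed across labs, and I cannot assume flies behave alike, so I will harvest extra RNA without DMS and check.

I will combine 30 µg of RNA in 20 µl with 80 µl of buffer (7 M urea, 4 mM EDTA, 50 mM bicine, near pH 9) and 20 µl of 1 M CMCT, a carbodiimide. After 10 minutes at 37 °C, I will precipitate it. Four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, will strip ordinary G and U before primer extension.

The controls are cellular RNA without CMCT and an unmodified transcript with it. Only a stop missing from both earns the label of probable pseudouridine.

My table will include U and G stops above untreated background in three experiments, with the uridines flagged as possibly modified and left structurally uninterpreted until mapped.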